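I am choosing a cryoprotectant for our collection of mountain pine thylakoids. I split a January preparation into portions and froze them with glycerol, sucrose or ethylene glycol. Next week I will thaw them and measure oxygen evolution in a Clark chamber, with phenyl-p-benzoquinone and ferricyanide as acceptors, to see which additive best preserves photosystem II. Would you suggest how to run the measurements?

Start each run at zero oxygen. Winter pine thylakoids can consume enough oxygen in the light to mask production, despite your acceptors, so a ranking made in air could mislead you. Bubble nitrogen through the chamber buffer to zero, add the sample in darkness, and keep bubbling until zero returns. Then stop the gas, seal without bubbles, illuminate promptly and compare the early net slopes. This approach rests on Scots pine, so run matched aliquots in air too. Lower or reversed traces there show that your species needs the purge.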